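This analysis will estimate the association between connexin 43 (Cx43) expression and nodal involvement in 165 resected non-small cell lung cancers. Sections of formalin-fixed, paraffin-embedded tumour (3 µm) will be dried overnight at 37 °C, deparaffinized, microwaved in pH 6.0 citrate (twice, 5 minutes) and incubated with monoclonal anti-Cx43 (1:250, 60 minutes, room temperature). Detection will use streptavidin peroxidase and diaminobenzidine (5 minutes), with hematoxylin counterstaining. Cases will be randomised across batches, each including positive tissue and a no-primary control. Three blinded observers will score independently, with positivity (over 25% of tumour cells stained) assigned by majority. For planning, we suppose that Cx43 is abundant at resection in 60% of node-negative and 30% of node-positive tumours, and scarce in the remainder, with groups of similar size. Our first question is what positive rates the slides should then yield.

Formalin cross-links proteins in place, masking some epitopes, and heating in citrate exposes them again. Diaminobenzidine then deposits where antibody has bound, so cells rich in Cx43 stain and those with little remain largely unstained.

Processing could mislead us if it erased staining in Cx43-rich tumours or created it across more than a quarter of the cells in Cx43-poor ones. Neither is likely on any scale. Cx43 is routinely detectable in paraffin sections after heat retrieval, and ordinary variation in fixation mainly alters intensity, which seldom turns abundant into scarce. The controls would reveal a failed run or detection background, while randomisation spreads batch differences across both nodal groups.

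The slides should therefore score positive in about 60% of node-negative and 30% of node-positive tumours, or roughly 50 of 83 and 25 of 82. Each rate will carry a 95% sampling margin of roughly 10 percentage points. Such a result will be read as an inverse association between Cx43 expression and nodal involvement, with an odds ratio near 0.3.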